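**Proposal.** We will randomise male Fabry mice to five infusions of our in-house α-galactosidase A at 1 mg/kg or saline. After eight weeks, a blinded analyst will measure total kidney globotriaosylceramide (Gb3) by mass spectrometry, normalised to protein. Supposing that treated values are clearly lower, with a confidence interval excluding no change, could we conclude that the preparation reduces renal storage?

**Review.** This endpoint adds up species with unequal responses, and an inert share makes any proportional change look smaller. That will very likely occur here, because kidney Gb3 with one or two extra hydroxyls barely responds to infused enzyme. When two active preparations are being ranked, the resulting floor crowds them together, so the non-hydroxylated class is compared and the others are reported apart.

You ask only whether storage falls relative to saline, though. An unchanging pool can soften a decrease, but it cannot create one. A clear drop in the total would therefore mean that the kidneys hold less Gb3. The conclusion would stand, and I support using total Gb3 as proposed.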